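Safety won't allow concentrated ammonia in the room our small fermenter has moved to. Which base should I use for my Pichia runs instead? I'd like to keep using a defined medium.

I'd use 2 to 4 M KOH and supply nitrogen separately as ammonium sulfate. Ammonia is the only nitrogen source in standard basal salts, so changing the base alone would starve the culture. NaOH also works if that is what you stock.

- Switch to a medium such as FM22, which contains potassium phosphate and 5 g/L ammonium sulfate. It needs much less initial base than the phosphoric acid recipe.
- Budget roughly 1 g of ammonium sulfate per 10 g of wet cells, or 30 to 40 g/L over a dense run.
- Start with 5 to 10 g/L and feed the rest from a separate sterile 400 g/L stock, beginning during the batch phase.
- Check ammonium at each feed change and twice daily, aiming for about 50 to 150 mM. Test strips on diluted supernatant are adequate.

The drawback is potassium sulfate accumulation, so expect to dilute or diafilter before ion exchange. Add base into a well mixed zone to limit precipitation, and keep it in polypropylene.

If conductivity matters, filter-sterilised urea supplies the same nitrogen at 45% of the weight and needs far less base, but test it with your strain first.

It is also worth asking Safety about 5% ammonia, bought ready diluted. That best preserves an established process, provided you have room for five to six times the base volume.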